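Dear Mara,

When a mouse starts running, its cortex can brighten through the cleared skull even if it carries a fluorescent protein that ignores calcium. Blood absorbs light, and constricting vessels possibly let more through. With a calcium indicator, you'd call it neural activation.

Similarly, bacteria can lighten dark wood hydrolysate, probably by breaking down its components. The lost colour cancels their added cloudiness, and a growing culture seems stalled. In each case the material's own optics get written into the measurement.

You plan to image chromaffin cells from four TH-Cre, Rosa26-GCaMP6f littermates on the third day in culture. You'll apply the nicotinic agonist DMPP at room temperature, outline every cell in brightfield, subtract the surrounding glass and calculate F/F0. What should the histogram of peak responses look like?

Your ratio assumes that everything left after subtraction is indicator, and any native light violates that. Your counterpart to blood and pigment is autofluorescence. Unlike them, it can mislead while holding steady, probably by padding F0 in cells with little GCaMP. You might mistake the resulting small peaks for a second cell type.

From what is known of this driver, though the evidence is thin, I'd expect a pile of unlabelled cells near 1, possibly the majority, and in some cultures two humps among the labelled ones. TH-Cre expression is uneven despite Rosa26, and F/F0 doesn't cancel it: barely fluorescent cells reach about 2 and bright ones about 15, with the same kinetics. Plot each peak against its baseline, and compare time to peak and half-width. Treat dim cells with normal timing as probable weak expressers, check with GFP staining, and don't pool the two groups. If you need uniform labelling, consider Sox10-Cre.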